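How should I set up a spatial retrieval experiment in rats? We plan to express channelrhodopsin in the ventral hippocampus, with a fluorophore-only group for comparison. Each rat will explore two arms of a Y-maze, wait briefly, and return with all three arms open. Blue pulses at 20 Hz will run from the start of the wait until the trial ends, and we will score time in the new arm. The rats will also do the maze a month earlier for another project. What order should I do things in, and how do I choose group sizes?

What stands out is that your light covers the delay and test, in animals on their second visit to the maze. Tethered male mice given 20 Hz blue light in the ventral hippocampus under those conditions score at chance even without opsin. The light is probably responsible, with retesting a less likely explanation. In rats, treat this as a risk to check before committing your cohort, because controls at chance leave no deficit to detect at any group size.

1. Prepare opsin-free rats with your intended implant and tether. Give them the earlier maze session too, with the same gap and arm assignments you plan to use.
2. Run them side by side in two groups, one with the laser off and one with your exact light schedule.
3. Score each rat as 100 × novel-arm time / (novel-arm time + familiar-arm time), leaving out the start arm. Test each group against 50%.
4. If both groups clearly prefer the novel arm, the schedule is usable. If neither does, work on the assay, tether or retesting, and repeat the pilot once preference returns, since the light has not been cleared. If only the lit group fails, light is implicated. Try covering the connector and implant first, then pilot again, as covering should help only if visible light is the trouble.
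5. Size the experiment from the lit group's margin above 50%. For 80% power at a two-sided 5% level, you need roughly 16 × (SD / expected drop)² rats per group, where complete loss of preference is a drop equal to that margin. A baseline taken from sample-phase stimulation can overstate your power.
6. Test controls against chance again in the final data. If every group is at chance, report a failed assay.

Go ahead only if the lit controls clearly prefer the new arm. Otherwise, redesign, for instance by piloting sample-phase light in a first session and asking about encoding instead.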